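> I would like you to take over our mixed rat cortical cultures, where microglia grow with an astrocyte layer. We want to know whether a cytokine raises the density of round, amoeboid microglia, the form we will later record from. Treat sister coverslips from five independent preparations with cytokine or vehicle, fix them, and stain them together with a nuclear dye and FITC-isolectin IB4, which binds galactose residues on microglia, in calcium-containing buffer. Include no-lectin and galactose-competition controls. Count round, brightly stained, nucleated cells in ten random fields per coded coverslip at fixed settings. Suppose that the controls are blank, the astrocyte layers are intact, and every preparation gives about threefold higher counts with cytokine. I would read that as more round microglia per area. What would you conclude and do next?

A threefold rise in every one of five preparations is hard to put down to sampling, especially with sister coverslips, random fields and coded counting. What I need to settle is whether the counted objects could increase without round microglia increasing.

Could the cytokine produce bright debris or autofluorescent dying cells? Each object needs a nucleus, the no-lectin control is blank, and galactose removes the staining, so neither autofluorescence nor nonspecific trapping fits. Could astrocytes be rounding up and entering the count? Their layer is intact, and as far as I know they bind little IB4. That intact layer also argues against retraction exposing hidden microglia, or sheets peeling off the vehicle coverslips. I know IB4 can label endothelium, but those cells usually form flat patches or cords, and border macrophages should be too minor a population to explain this.

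The more serious possibility is that the cytokine increases lectin binding, lifting existing round cells over my brightness threshold. Activation can strengthen IB4 staining, and competition would not reveal that. But limited experimental evidence from these cultures suggests that amoeboid microglia already stain strongly without treatment. For brightness alone to explain the result, about two thirds of the round microglia on vehicle coverslips would have to be too dim to count, despite shared staining in suitable calcium-containing buffer. That seems unlikely, although brightness might affect the exact ratio a little.

The extra cells might come from division, better survival, firmer attachment or the rounding of branched cells. Those would matter for a claim about proliferation or total microglial number. Here they are simply different routes to more round microglia per area, and that is both the stated claim and the quantity that matters for finding cells to record.

I am fairly confident the proposed reading is right: the cytokine raises the density of round, amoeboid microglia about threefold. I would report the paired effect with the five preparations as the replicates, and move on to the recordings as planned.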